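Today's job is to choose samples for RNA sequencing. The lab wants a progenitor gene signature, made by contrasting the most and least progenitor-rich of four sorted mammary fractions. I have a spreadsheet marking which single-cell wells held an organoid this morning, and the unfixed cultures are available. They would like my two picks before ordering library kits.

If I rank on this spreadsheet, I may end up with a signature of clone size. My bottom fraction could be full of progenitors whose clones stay invisible. A roughly twofold undercount, plausible for luminal cells, could reorder the list.

Before picking, I will passage all the wells one by one into secondary colony cultures, taking care to include the unmarked ones. I will rank fractions by the percentage of wells that give colonies and keep yield per clone in another column. If only yield differs, these fractions offer no rich-versus-poor contrast to sequence.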